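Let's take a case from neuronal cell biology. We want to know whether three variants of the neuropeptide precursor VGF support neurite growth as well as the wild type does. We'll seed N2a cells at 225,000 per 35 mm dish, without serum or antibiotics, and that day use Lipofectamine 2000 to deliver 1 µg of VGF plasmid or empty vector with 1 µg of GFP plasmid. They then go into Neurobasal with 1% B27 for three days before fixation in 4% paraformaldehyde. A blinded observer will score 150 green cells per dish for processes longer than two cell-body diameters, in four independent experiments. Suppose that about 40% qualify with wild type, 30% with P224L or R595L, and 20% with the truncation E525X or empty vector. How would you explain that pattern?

I'll follow VGF from plasmid to neurite. The two plasmids enter cells in shared lipid complexes, so most green cells should also express VGF. The precursor then enters the secretory pathway, is sorted into granules and cleaved, and is released as peptides that can act on the producing cell and its neighbours. What I finally count is the fraction of green cells with long processes.

Could uneven transfection produce the pattern? Untransfected cells are left out of my denominator, so a poorly transfected dish mostly just makes me search longer for 150 green cells. Because VGF is secreted, fewer producers could also mean less peptide in the medium. But to halve or erase the benefit, delivery would have to be substantially worse for particular constructs in experiment after experiment. With equal amounts of nearly identical plasmids, that seems unlikely, and ordinary dish variation should mainly add scatter.

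Next I ask what gets left behind. Stopping at residue 525 of this 615-residue precursor removes the region that yields TLQP-62, TLQP-21 and AQEE-30, which includes its best-known neurotrophic activity. R595L lies within that region and could alter a peptide's activity or processing. P224L lies well upstream, so an effect on sorting, stability or cleavage is more plausible. Could a variant simply deliver less peptide to the medium? It could, but that would still be a loss of function caused by the variant. Blotting lysate and medium with an antibody to a retained region would help locate the defect.

I would therefore read this as partial loss of function for P224L and R595L, and essentially complete loss for E525X in this assay. The 20% is background outgrowth from serum withdrawal and any endogenous VGF. Wild type adds about 20 percentage points, each missense variant adds about half that, and the truncation adds nothing detectable, most likely because it cannot supply the C-terminal peptides.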